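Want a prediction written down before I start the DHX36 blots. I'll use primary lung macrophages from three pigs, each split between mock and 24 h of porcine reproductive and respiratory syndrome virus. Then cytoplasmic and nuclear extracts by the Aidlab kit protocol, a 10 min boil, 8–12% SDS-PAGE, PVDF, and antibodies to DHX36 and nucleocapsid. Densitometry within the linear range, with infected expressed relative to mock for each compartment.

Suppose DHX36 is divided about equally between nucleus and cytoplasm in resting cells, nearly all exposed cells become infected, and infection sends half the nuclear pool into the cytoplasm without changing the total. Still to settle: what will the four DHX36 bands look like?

Let's give a resting cell 100 units of DHX36, with 50 in each compartment. Infection moves 25 out of the nucleus, leaving 75 in the cytoplasm and 25 behind. Now we follow the protein through the handling.

The first lysis buffer opens the plasma membrane, but it can also let nuclear protein leak, and the spin leaves some cytoplasm on the pellet. If a tenth of each pool crossed over, we would measure 70 and 30, so the pattern would survive. Erasing it would take almost complete mixing. Unequal loading would have to halve one lane while raising another by half to imitate it. Errors that large are unlikely, and lamin, tubulin and a total protein stain would reveal them.

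Washing removes medium, but also dying macrophages, and lysis releases their abundant proteases. At 24 hours, some viral damage is plausible. However, cell loss or general degradation would lower both infected bands, whereas we predict opposite changes. Cold extraction with inhibitors and matched loading within each compartment should keep this modest, unless the culture is visibly disintegrating.

The remaining steps look benign. Salt in the nuclear extract can distort migration, but we compare nuclear with nuclear. Boiling can aggregate membrane proteins, but DHX36 is a soluble helicase. At about 115 kDa it resolves on these gels, and incomplete transfer to PVDF should affect mock and infected lanes alike. Denaturation also removes bound RNA or nucleocapsid that might mask the antibody's epitope.

So we write down two clear mock bands, each defined as 1, an infected cytoplasmic band at about 1.5 and an infected nuclear band at about 0.5, all at the same molecular weight. The mock bands will match each other if we load equal cell equivalents, while equal protein mass will usually make the nuclear one stronger. Nucleocapsid should appear only in infected samples.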